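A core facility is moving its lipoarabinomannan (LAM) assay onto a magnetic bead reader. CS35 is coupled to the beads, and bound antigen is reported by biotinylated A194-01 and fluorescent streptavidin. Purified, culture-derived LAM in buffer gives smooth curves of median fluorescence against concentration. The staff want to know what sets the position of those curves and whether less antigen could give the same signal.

Fluorescence requires both antibodies to bind arabinan termini on the same particle. Suppose a molecule has N termini, with a fraction m blocked by esters such as succinate. Only N(1 − m) are usable, however much antibody is supplied.

If capture and detection each scale with availability, low-dose signal is proportional to C(1 − m)², where C is concentration. Taking m as 0.4, ester removal gives nearly threefold more signal. Multivalent binding or aggregate dispersal could enlarge that gain. Mild base removes esters while sparing glycosidic bonds. It also strips the anchor's fatty acids, which adsorption to plastic needs but antibody capture does not.

Therefore, incubate an aliquot in 0.25 N NaOH at 37 °C, initially for two hours, then neutralize and desalt. Give a control premixed acid and base, desalt it, and match both by recovered carbohydrate. Titrate them and calculate gain = EC50(native)/EC50(treated).

On plates, expect saturation with roughly eight- to tenfold less antigen. Masking is an inferred mechanism, and your paired curves must establish the gain on beads.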